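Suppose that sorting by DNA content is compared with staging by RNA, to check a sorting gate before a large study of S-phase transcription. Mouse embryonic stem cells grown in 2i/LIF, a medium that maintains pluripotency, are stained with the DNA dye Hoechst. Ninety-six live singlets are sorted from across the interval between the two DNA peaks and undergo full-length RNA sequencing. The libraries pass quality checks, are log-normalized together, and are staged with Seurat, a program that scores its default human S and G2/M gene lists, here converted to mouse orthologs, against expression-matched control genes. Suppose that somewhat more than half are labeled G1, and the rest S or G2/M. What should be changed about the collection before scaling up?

Cells between the two DNA peaks should mostly be replicating, so a G1 majority would require a large sorting error. Peak overlap can admit some G1 cells at the lower edge, and Hoechst efflux can broaden the peaks. However, the cells were taken across the whole interval, and mouse embryonic stem cells spend much of their cycle in S phase, even with the longer G1 seen in 2i/LIF. With two distinguishable peaks and singlet gating, contamination above half is implausible.

Poor libraries or human-derived gene lists could weaken the RNA signal. Yet these libraries passed quality checks, and the core replication and mitotic genes are well conserved in mice. Many vary only modestly through the stem cell cycle, which adds noise but gives no evidence against the gate.

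The remaining issue is how the labels arise. Seurat subtracts the expression of control genes from that of each marker set, choosing controls with similar average expression in the cells supplied. It assigns G1 whenever neither score is positive, without testing any G1 markers. If nearly all 96 cells are in S phase, the S genes are high throughout and are matched to equally high controls. Scores then center near zero, and about half the cells fall below zero on each list despite being in S phase. Two independent, symmetric scores would label about a quarter G1. Positive correlation moves that toward half, and a minority of strongly expressing cells can raise the averages enough to push it beyond half. The observed split is therefore compatible with a clean S-phase sample, because the analysis lacks true G1 and G2/M populations for contrast.

Nothing about the collection should be changed on this evidence. The G1 calls very likely reflect relative scoring within an already enriched population, and should not be used to estimate purity, discard cells or narrow the window. Scale up with the existing Hoechst gate.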